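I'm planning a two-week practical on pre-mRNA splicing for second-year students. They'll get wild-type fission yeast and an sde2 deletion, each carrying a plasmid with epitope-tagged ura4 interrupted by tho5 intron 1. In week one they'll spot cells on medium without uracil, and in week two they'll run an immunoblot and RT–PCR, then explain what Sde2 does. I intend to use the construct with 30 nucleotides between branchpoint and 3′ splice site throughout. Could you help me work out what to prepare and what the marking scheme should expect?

Prepare a different plasmid for week two. Your 30-nucleotide construct separates the strains on plates, but gives little spliced product even in wild type. Students would be comparing two faint lanes and could conclude that Sde2 hardly matters.

1. Transform both strains with three versions, spaced at about 12, 21 and 30 nucleotides, and rehearse the practical with all six transformants.
2. For week one, use the 30-nucleotide pair. Spot fivefold dilutions and allow three days at 30°C without uracil. Spot the 21-nucleotide pair alongside for discussion.
3. For the immunoblot, use the 21-nucleotide pair, with wild type carrying the efficiently spliced 12-nucleotide version to show that detection works.
4. Begin with the 21-nucleotide pair for RT–PCR too. The ideal spacing for RNA hasn't been settled, so look at those bands during your rehearsal.

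In the marking scheme, expect a growth difference at 30 nucleotides. At 21, expect both strains to grow but the deletion to make clearly less protein. Give credit for concluding that growth alone doesn't demonstrate normal splicing.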